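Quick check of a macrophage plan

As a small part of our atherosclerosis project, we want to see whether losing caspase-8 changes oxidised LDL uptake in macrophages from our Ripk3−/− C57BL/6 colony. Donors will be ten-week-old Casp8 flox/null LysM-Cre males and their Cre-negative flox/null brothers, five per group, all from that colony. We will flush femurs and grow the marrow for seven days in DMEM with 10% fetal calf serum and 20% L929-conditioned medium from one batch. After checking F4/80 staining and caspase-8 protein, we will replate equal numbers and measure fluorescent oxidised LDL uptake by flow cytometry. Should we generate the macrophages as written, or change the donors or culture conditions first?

The first thing to ask is whether the cells you harvest will really be the knockouts you intended. Caspase-8 normally restrains a form of cell death called necroptosis. Deleting it in developing macrophages can kill them, leaving a culture enriched for cells that escaped deletion, and that could falsely suggest the gene has no effect. However, necroptosis by this route needs RIPK3, and all your donors lack it. You therefore have no need for a death inhibitor or different growth conditions.

Incomplete deletion could also hide an effect. LysM-Cre is not perfectly efficient, but with one allele already null it has only one copy to remove, and your caspase-8 protein check will reveal substantial escape. The Cre-negative brothers keep one working copy, which generally supports caspase-8 function, so they are a reasonable comparison.

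Next, consider what could create a difference unrelated to uptake itself. Mice lacking both caspase-8 and RIPK3 throughout the body develop a lymphocyte disorder as they age. Your donors are young and their deletion is mainly myeloid, so that is unlikely to distort the marrow. Unequal maturation or cell yield could also mislead you, but you are checking F4/80 and replating equal numbers, and flow cytometry measures uptake per cell. L929-conditioned medium varies between batches and serum contains lipoproteins, but both groups receive the same medium.

Finally, using brothers of the same age limits background differences, and five donors per group is reasonable for detecting a sizeable effect. Both groups lack RIPK3, so the comparison addresses what caspase-8 does in that background, which is the question you asked.

Generate the macrophages as written, with the same donors and culture conditions. I am confident that the plan is suitable, because the Ripk3 knockout removes the main threat to these cells and your existing checks cover deletion and differentiation.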